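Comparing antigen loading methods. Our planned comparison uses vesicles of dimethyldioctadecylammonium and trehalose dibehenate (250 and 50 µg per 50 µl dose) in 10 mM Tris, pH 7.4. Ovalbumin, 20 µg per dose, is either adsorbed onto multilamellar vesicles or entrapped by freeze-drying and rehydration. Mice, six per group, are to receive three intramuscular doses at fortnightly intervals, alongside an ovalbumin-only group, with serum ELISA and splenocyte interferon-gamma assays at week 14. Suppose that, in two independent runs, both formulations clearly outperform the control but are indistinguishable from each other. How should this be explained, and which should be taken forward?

Dimethyldioctadecylammonium gives the vesicles a permanent positive charge, while ovalbumin (pI about 4.5) is negative at pH 7.4 and adsorbs readily in dilute Tris. After injection, the vesicles aggregate into a depot that delivers antigen and trehalose dibehenate to the same antigen-presenting cells.

Could tissue salts and proteins strip the ovalbumin off, leaving effectively free antigen? They would have to remove most of it before cells arrived. Each dose has roughly 400 nmol of cationic lipid against 0.45 nmol of protein, a large excess of charge, and each protein binds through several contacts. Some will exchange, but wholesale loss is unlikely, particularly from an aggregated depot.

The matching responses are best explained by both methods keeping enough antigen with the adjuvant, so that its position inside or outside the vesicle matters little. Six mice per group could miss a modest difference, but two concordant runs argue against a large one. Take the adsorbed formulation forward, since it needs only mixing and avoids the time and batch variation of freeze-drying.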